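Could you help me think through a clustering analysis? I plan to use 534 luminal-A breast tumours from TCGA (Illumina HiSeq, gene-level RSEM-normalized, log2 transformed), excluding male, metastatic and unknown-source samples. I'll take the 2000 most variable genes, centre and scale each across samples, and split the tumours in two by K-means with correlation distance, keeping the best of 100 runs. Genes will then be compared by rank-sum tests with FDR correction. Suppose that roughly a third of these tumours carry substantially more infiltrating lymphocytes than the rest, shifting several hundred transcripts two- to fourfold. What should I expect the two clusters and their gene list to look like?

K-means tends to split samples along their strongest coordinated variation. A two- to fourfold shift in a third of the tumours contributes a standard deviation of roughly 0.5 to 0.9 log2 units. Added to background variation, this should place many affected transcripts among the top 2000. After scaling, hundreds of genes moving together form a strong axis, which correlation distance preserves because only a subset of genes shifts.

Sequencing or normalization could conceivably create a competing split. To win, however, an artefact would have to rival a severalfold shift across hundreds of genes in many tumours. These samples share a platform and pipeline, normalization removes most depth differences, and residual effects have little reason to select lymphocyte transcripts. A technical origin is therefore unlikely.

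A stronger competitor is other biology, particularly stromal or normal tissue content. Restriction to luminal A removes much of the oestrogen receptor and proliferation variation, but purity still varies. Since it partly tracks infiltration, it is more likely to tilt the boundary and add stromal genes than to erase an immune signal this large.

The expected result is one lymphocyte-rich and one lymphocyte-poor cluster. The rich cluster should contain most of the roughly 180 infiltrated tumours, probably with enough intermediate cases to make the split more even than one to two. Hundreds of genes or more should pass FDR correction, with the strongest mostly raised in that cluster: CD3D, CD2, CD8A, LCK, CCL5, CXCL9 and granzymes are typical candidates. The p-values will be optimistic because the same data defined the groups, but the list should reflect a real difference in cellular composition.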